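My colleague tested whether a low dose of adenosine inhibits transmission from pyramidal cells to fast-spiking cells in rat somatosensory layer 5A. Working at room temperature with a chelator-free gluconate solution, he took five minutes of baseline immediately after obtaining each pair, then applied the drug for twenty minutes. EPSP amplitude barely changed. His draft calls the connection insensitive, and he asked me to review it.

The conclusion requires untreated responses to stay flat, and here they probably would not. Dialysing the pyramidal cell appears to increase release probability even with no chelator present. Expect close to twice the starting EPSP after 20–30 minutes, with fewer failures and a smaller paired-pulse ratio. A drug that halved transmission during that period could look inactive.

He should first run drug-free pairs for 50 minutes, evoking two spikes every 7–10 seconds. Layer 2/3 controls will not do, because that connection is stable. Nor should he import a postsynaptic explanation from other interneuron synapses. To find the source, he should retain the interneuron for at least 45 minutes and substitute a fresh pyramidal partner, then retain the pyramidal cell and substitute the interneuron in other recordings. Renewed growth only with a fresh pyramidal cell implicates that side.

If that holds, he should wait 30 minutes from pyramidal break-in, confirm that 50–100 baseline sweeps are flat, and only then add adenosine. Recordings whose access resistance changes by over 15% should be discarded.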